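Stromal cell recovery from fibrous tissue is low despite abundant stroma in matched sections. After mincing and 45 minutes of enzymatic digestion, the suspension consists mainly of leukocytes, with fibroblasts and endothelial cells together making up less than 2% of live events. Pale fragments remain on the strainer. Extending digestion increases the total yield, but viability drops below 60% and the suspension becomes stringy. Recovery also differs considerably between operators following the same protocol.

Your stroma is most likely still in those pale fragments. Leukocytes come out easily, while fibroblasts and endothelium stay embedded in matrix. A longer single digest damages the cells already released, and their DNA makes the suspension stringy, trapping still more cells.

Switch to sequential digestion. Cut the tissue into roughly 1 mm pieces with sharp blades, and use about 2 to 3 ml of enzyme mix per 100 mg. A reasonable start is 1 to 2 mg/ml collagenase I or II, 0.8 mg/ml dispase and 0.1 mg/ml DNase I in HBSS with calcium and magnesium. Keep EDTA out, since it inhibits these enzymes. Agitate gently at 37°C for 15 to 20 minutes, pipette with a wide-bore tip, and let the fragments settle. Transfer the supernatant into excess cold buffer with 2% serum and 5 mM EDTA, then give the fragments fresh enzyme. Repeat three or four times, until little remains, before filtering at 70 to 100 µm and spinning at 300 to 400 g for five minutes.

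On the first attempt, stain each fraction separately and use counting beads to calculate cells per milligram, because percentages mostly reflect leukocyte abundance. Stromal enrichment in later fractions confirms incomplete release. Plenty of live CD45-negative cells lacking CD31, podoplanin or PDGFRα would instead suggest epitope cleavage, so reduce or omit the dispase. Also open up your scatter gate, as lymphocyte settings can exclude large stromal cells.

Operator differences usually come from mincing and pipetting. Standardize tissue mass, fragment size and number of strokes, then have both people process halves of one specimen. A photograph of properly minced tissue helps more than a written description, and everyone should use the same enzyme lot.

If fragments persist, try Liberase TM or a gentle overnight digest with dilute collagenase in complete medium, accepting that the latter alters gene expression. Once release is good, CD45 bead depletion will make sorting much faster.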